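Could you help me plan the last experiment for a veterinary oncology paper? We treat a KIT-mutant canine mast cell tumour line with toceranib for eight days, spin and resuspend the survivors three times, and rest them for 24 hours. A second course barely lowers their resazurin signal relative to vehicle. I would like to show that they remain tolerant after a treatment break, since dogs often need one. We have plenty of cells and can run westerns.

Use those westerns to establish whether KIT got a break at all. If it stays inhibited after washing, your vehicle wells are effectively treated, and the curve can flatten for that reason. I don't know that toceranib does this in your line, so check directly.

1. Keep your three spins, and harvest on days 0, 1, 3, 7 and 15, plus the dosing and resazurin days.
2. Determine phospho-KIT/total KIT, called r, including untreated parental cells and survivors left in toceranib. Fractional recovery is (r_washout − r_on-drug)/(r_parental − r_on-drug). Downstream ERK can rebound while KIT is silent, so rely on KIT itself.
3. Rechallenge as soon as KIT recovers, since further waiting may erode tolerance. Include parental, continuously treated and newly washed cells, for a duration that clearly inhibits parental growth.
4. Report changes from starting counts as well as vehicle-normalised signal, and add caspase activity normalised to viability.

Tolerance in cells whose KIT had recovered supports your claim. Otherwise, state the hours since washing and acknowledge possible continued inhibition.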